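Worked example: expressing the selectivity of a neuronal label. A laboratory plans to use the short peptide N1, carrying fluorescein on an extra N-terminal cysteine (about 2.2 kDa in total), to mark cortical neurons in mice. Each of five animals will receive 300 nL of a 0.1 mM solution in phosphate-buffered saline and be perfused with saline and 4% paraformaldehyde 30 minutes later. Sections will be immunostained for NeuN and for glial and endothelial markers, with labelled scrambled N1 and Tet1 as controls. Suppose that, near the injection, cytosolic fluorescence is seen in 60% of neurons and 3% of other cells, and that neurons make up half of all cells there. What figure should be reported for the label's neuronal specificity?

Fluorescein and its cysteine attachment account for roughly a fifth to a quarter of this molecule's mass, enough to change its charge and hydrophobicity and perhaps how it enters cells. That would matter if the aim were to predict the behaviour of untagged N1, or of N1 carrying another cargo. Here, however, the fluorescent conjugate is itself the label, so any contribution from the dye is part of the performance being measured. The labelled scrambled peptide will separately show whether uptake depends on the sequence. The calculation can proceed directly.

Among 1,000 cells near the injection, 500 are neurons and 500 are other cells. Labelling 60% of the neurons gives 300 fluorescent neurons, and labelling 3% of the remainder gives 15 fluorescent non-neuronal cells. The fraction of labelled cells that are neurons is therefore 300/315, or 95.2%.

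This is the usual meaning of specificity for a cell-type label, and the definition should accompany the number, because specificity in the diagnostic sense means the fraction of non-neuronal cells left unlabelled, here 97%. The 60% figure describes labelling efficiency. In practice, each percentage should be calculated per mouse and summarised as a mean and spread across the five animals.

The laboratory should report a neuronal specificity of about 95%, defined as the proportion of fluorescent cells near the injection that are NeuN-positive, alongside a labelling efficiency of 60%.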